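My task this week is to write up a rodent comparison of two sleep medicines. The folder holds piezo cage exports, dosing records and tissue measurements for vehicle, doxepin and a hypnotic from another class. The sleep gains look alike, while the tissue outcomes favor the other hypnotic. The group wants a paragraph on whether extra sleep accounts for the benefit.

Doxepin's sleep gain was scored only from movement and breathing, and that bothers me. An antihistamine can keep a wakeful animal quiet, so piezo may flatter this arm more than the other. The evidence is too narrow for me to guess by how much. I'll request EEG/EMG for every arm, dosed exactly as before, and compare total and NREM sleep between drugs. Unless the confidence intervals exclude differences that are appreciable against the gain, my paragraph will say that longer sleep could still explain the benefit.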